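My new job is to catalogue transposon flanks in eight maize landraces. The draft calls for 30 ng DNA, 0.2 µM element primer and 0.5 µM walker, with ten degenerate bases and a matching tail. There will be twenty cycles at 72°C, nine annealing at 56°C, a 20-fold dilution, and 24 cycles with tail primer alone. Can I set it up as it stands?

What keeps the wrong molecules out? As far as I can see, only that they depend on a poor reaction succeeding twice, where the right ones depend on it once. That can be a powerful filter, but it is a matter of odds, and enough repetition turns an unlikely double event into a common one.

My walker is about a million variants at roughly 0.5 pM each, so even allowing for partial matches, it probably primes any given site rarely. Strands accumulated from the element need one such hit. Other maize DNA needs two. With nine cycles at 56°C, though, every walker-made strand gets repeated chances at its second hit, and round two will roughly preserve whatever mixture results. I could end up cataloguing background, then blaming the repetitive genome and abandoning a sound method.

So I'll change nine to two, and treat five as an absolute limit. With so few permissive cycles, I can expect discrete bands to be true junctions without redesigning anything else. Each landrace gets three first rounds, with element primer only, walker only and both, all reamplified. I want bands only from the pair, and I'll clone some to see the element continue into its flank. Light smears in the controls won't bother me, but if the walker alone makes bands, I'll go down to one permissive cycle.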